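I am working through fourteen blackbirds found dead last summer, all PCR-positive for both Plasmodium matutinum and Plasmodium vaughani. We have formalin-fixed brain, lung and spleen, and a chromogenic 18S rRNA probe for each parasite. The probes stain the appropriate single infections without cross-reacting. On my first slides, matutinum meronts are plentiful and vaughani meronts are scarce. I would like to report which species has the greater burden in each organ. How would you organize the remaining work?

I would build the work around a genus-wide Plasmodium probe, applied to every block. Scarce vaughani labelling could mean few meronts or poor detection, and your controls cannot distinguish these. Taking each count over their sum would conceal the difference. Without the genus comparison, you can report only which species you detected.

First, prepare four thin serial sections, stained in turn for matutinum, for the genus, for vaughani, and with haematoxylin and eosin. Include all fourteen birds, as missed labelling is inconsistent between cases.

Second, treat several single infections of each parasite identically. The ratio of species density to genus density gives that probe's relative sensitivity.

Third, align the regions and count meronts per square millimetre, leaving out intravascular forms no bigger than blood cells. Let A be matutinum, B be vaughani and G be the genus density.

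Fourth, tabulate A/G, B/G and 1 − (A + B)/G by organ, labelling the last column "unassigned". Stain extra genus sections to measure ordinary section-to-section scatter. These calculations still lack validation, so your own replicates matter.

Fifth, compare the totals. If A + B equals G within that scatter, use A/(A + B). If it is well above G, look for cross-hybridization or faint genus staining. If it is below, matutinum's share runs from A/G to 1 − B/G, before sampling error. Hypothetical densities of A = 18, B = 2 and G = 60 would look like 90% but allow 30% to about 97%. Call matutinum predominant only if the bottom of its range is clearly above 50%.

Finally, resist splitting the unassigned meronts in the observed ratio. Correct densities by dividing by the control sensitivities only when those hold steady between specimens and the corrected total agrees with G. Failing that, publish ranges and consider targeting a different part of the rRNA.

The ranges require equal genus detection and no third species. Even a firm majority would not show competition, since you do not know when each infection began.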